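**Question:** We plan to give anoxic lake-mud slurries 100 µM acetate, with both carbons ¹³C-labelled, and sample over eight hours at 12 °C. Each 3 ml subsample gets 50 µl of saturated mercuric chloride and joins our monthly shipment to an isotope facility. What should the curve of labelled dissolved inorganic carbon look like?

**Best answer:** Your samples will travel with their reactants still mixed. Unless the reaction has really stopped, the analyst receives less starting material and more product than you collected. Drug laboratories meet something similar when a fragile radiolabelled metabolite goes missing during lengthy plasma preparation. It probably becomes another expected metabolite, so nothing looks amiss.

Your expected product is ¹³CO₂. You'd hope for a steady rise from zero, but that mercury dose can fail to stop metabolism in seagrass sediment, and I'd suspect lake mud too. Early vials hold the most acetate, so you could get a raised start and a misleadingly shallow slope. Inflated late vials would steepen it instead.

At every time point, including zero, immediately freeze another 2 ml, unpoisoned, at −20 °C, and measure its remaining labelled acetate. Excess inorganic ¹³C cannot exceed twice the acetate consumed, so a 10 µM loss allows at most 20 µM. Before drawing your curve, exclude and report vials that overshoot by more than the combined measurement error.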